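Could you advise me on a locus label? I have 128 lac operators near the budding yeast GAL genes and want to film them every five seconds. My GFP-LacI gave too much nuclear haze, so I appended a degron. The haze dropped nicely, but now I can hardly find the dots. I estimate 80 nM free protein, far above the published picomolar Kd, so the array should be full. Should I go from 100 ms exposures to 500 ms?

Change the construct first, because your array is probably mostly empty. A degron can remove LacI while it sits on DNA, adding a second way to vacate an operator. The apparent Kd rises by 1 + kdeg/koff, the ratio being degradation rate over dissociation rate. That factor can be large for a slow-releasing protein, and even stable LacI binds far more weakly in cells than in vitro.

Expect spots perhaps tenfold dimmer than stable protein would give at the same haze. When background shot noise dominates, recovering that signal-to-noise takes about a hundredfold more exposure, so 500 ms will not do it.

1. Delete the degron and reduce the haze with a weak promoter.
2. While recloning, move GFP to the C-terminus, away from the DNA-binding domain, and use symmetric operators if possible. Each can help severalfold.
3. Image several expression levels identically, subtracting autofluorescence measured in unlabelled cells.
4. Plot background-subtracted spot intensity against nuclear background, and choose the lowest expression near the plateau.

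Degrons may differ, so measure your own penalty by comparing old and new strains at equal background.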